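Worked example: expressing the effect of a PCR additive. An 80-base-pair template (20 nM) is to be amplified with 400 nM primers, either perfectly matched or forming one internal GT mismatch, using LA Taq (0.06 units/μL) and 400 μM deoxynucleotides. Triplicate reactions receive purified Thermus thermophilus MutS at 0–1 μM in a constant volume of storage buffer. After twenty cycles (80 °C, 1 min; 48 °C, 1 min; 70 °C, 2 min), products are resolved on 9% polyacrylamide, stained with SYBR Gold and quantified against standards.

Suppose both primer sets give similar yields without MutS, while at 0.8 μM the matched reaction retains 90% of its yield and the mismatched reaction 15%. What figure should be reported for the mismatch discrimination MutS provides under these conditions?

Report about sixfold discrimination in favour of the matched primers at 0.8 μM MutS, measured as product yield after twenty cycles.

Each reaction is first expressed relative to its own control without MutS. The matched reaction retains 0.90 of its yield and the mismatched reaction retains 0.15, so the ratio is 0.90/0.15 = 6. Because the two primer sets give similar yields without MutS, the mismatch alone produces little discrimination in this assay, and the difference can be credited to the protein. The constant volume of storage buffer excludes a buffer effect, while taking the ratio allows for the slight general inhibition seen with matched primers.

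The cycle number belongs with the figure because PCR compounds differences and eventually reaches a plateau. Here, 400 nM primers can support at most about a twentyfold increase over the 20 nM template, so the controls may well have levelled off. That would matter if the aim were to extract a binding preference or an efficiency per cycle. The quantity wanted is the effect on yield under the stated conditions, which the gel standards measure directly.

A suitable statement is: “At 0.8 μM, MutS gave approximately sixfold discrimination against an internal GT mismatch after twenty cycles, reducing mismatched product by 85% and matched product by 10%.” Add the uncertainty calculated from the triplicates.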